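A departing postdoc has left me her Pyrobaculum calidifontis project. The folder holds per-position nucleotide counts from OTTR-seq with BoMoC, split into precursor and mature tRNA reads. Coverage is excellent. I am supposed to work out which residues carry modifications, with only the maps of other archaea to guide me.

Without a map for this organism, I could easily mistake noise for discovery. Suppose an A and a C both show 7% mismatches. That stands out for A, whereas C often gets there with no modification at all. With enough reads, both could be significant against their respective backgrounds, because a test cannot tell a persistently error-prone site from a modified one. The required rate itself has to differ.

Working from the mature counts, I'll do the following.

1. I'll take the upper quartile of rates for each reference base as t.
2. For k mismatches in n reads, I'll calculate BetaCDF(t; k + 1, n − k + 1), keeping Benjamini–Hochberg adjusted values below 0.05.
3. I'll grant high confidence only **above 10% for G/C or 5% for A/U**. My imaginary C stays a moderate-confidence candidate.
4. I'll remove recurring shadows near strong signals, using mapped tRNAs to learn their patterns and sparing real neighbors such as m¹I57 and m¹A58.

The percentages are rules of thumb, so I'll check them against log-scale plots for each base.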